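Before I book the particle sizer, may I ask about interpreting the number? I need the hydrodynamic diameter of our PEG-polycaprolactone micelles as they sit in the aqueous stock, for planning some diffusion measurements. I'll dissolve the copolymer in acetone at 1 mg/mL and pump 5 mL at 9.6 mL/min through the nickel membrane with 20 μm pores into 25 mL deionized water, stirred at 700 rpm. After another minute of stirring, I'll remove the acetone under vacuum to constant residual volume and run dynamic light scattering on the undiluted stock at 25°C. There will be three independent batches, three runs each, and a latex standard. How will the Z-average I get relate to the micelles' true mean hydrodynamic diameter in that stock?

The straightforward reading is that the Z-average estimates the hydrodynamic diameter in your stock, but it is an intensity-weighted harmonic mean. For small, compact particles, scattering rises roughly as the sixth power of diameter, so larger micelles count for more and the result sits above the number mean.

Could the preparation undermine that reading? I do wonder whether the membrane sets the size at all, since its pores are hundreds of times wider than a typical micelle, and rapid mixing of acetone with water might give the same particles. That would matter if you were crediting the membrane with controlling size. You are measuring the finished stock, though, and the micelles diffuse the same way whichever step made them, so you don't need a membrane-free control.

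The measuring conditions are also suitable. You have 5 mg of polymer in roughly 25 mL, or about 0.2 mg/mL, where multiple scattering and interactions between particles should be small. With the acetone removed, water's viscosity at 25°C, 0.89 mPa·s, is the right input.

So the straightforward reading holds. With a single peak and a polydispersity index below about 0.1, the Z-average is a good working diameter, modestly above the number mean, and the gap widens as the distribution broadens. Report it with that index and the spread across batches, and plan your diffusion measurements from the diffusion coefficient the instrument gives you.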